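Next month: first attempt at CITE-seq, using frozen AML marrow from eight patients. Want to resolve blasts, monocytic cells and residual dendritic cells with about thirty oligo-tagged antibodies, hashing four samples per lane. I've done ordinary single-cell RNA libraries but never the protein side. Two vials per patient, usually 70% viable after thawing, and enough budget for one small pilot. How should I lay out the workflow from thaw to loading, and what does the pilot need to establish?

Run two pools of four, piloting first on spare comparable marrow or one patient's vial.

Thaw into warm medium with DNase, wash and count. Fc block 0.5 to 1 million cells per patient, then stain with hashtags and panel for 30 minutes on ice. Spin the cocktail beforehand to remove aggregates. Wash three times, sort live cells (magnetic dead cell depletion is gentler), pool equally and filter. Load promptly above 85% viability, targeting 20,000 recovered cells per lane. Dendritic cells at 0.5% give only about 25 per patient, so consider enriching them.

The pilot should establish recovery, survival of each population, hashtag separation and antibody concentrations. Hash four aliquots stained at 1, 0.5, 0.25 and 0.125 times the recommended dose, and sequence about 5,000 protein reads per cell. CD64-rich monocytic cells may bind antibodies despite commercial Fc block, so hash a fifth, full-dose aliquot with purified human IgG added to the block. Keep the combination if background falls while true positives hold. Check that the antibody format matches your capture chemistry before ordering.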